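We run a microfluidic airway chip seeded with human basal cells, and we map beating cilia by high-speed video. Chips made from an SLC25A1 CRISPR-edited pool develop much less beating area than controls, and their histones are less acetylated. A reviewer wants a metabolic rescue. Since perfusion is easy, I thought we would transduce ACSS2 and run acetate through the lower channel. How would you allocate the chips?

Give priority to chips that receive citrate. Transduce the edited cells with SLC13A5, because basal cells barely express this uptake transporter. Perfuse them with or without citrate, include matching empty-vector chips, and measure intracellular citrate. Expect some of the deficit to close when transporter and citrate are both present. Also seed chips with guide-resistant SLC25A1 or its inactive R282H form, expressed equally.

Your acetate design will probably leave even fewer cilia. ACSS2 increases overall acetyl-CoA, but that does not make it a replacement for the supply through ACLY during ciliated commitment. The explanation is unsettled, with separate pools and harm from overexpression both possible. Use spare chips to vary ACSS2 and acetate independently in edited and unedited cells. Check your perfusate first, as roughly 2 mM acetate may already be saturating.

Harvest some chips two days after introducing air to assess FOXJ1 promoter accessibility and H3K27 acetylation. At three weeks, pair the videos with FOXJ1 mRNA and stains for cilia and goblet cells, since motion alone cannot distinguish absent cilia from immobile ones.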